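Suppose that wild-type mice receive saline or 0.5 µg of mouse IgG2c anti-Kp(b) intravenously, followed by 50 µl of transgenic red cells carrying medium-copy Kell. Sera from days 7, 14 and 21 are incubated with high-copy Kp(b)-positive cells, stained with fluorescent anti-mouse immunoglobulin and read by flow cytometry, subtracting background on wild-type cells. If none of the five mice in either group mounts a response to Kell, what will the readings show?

Both groups should read at or close to background on days 7, 14 and 21, with no rise over time. Without a response, the recipients make no anti-Kell to bind the targets, and subtracting the signal on wild-type cells removes general serum stickiness.

The injected antibody deserves a moment's thought, because it recognises the target cells and the secondary reagent cannot distinguish it from the mouse's own. However, the dose is very small. Spread through roughly 1 mL of plasma, 0.5 µg starts at about 0.5 µg/mL. Movement into tissues and a half-life of around a week would reduce that to roughly 0.1 µg/mL by day 7, even if nothing bound it.

Here it also meets several hundred million antigen-bearing red cells. The dose is about two trillion molecules, or only a few thousand per transfused cell, so those cells can take up a substantial share. Bound antibody is either cleared with the cells or antigen, or removed with the clot when serum is prepared. Any dilution for staining lowers the remainder further.

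At most, a sensitive assay might pick up a faint signal in the treated mice on day 7 that fades at the later bleeds. That would look quite different from an active IgG response, which builds or persists over these weeks. The expected picture is two essentially flat sets of readings near zero.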